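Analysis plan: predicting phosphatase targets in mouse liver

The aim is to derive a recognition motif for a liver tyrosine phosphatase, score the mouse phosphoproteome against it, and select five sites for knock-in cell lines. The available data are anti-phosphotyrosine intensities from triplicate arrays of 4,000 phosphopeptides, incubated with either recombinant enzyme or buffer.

Reduced staining can reflect phosphate removal, antibody blocking by bound protein, or contaminant activity. A motif trained on the present data could therefore describe binding preferences and misdirect every knock-in. Model fitting will wait for three checks.

First, we will run a concentration-matched catalytic mutant and compute 1 − (treated signal / buffer signal) for well-stained spots. Shared hits will be examined individually, as cysteine mutants can trap substrates. Separate incubations with 100 µM orthovanadate and 600 µM soluble phosphopeptide should preserve signal, although neither excludes masking.

Second, we will stain for retained enzyme. Parallel treated and buffer slides will receive 6 M and then 3 M urea, for 20 minutes each, and water washes before phosphotyrosine staining. Spots that recover will be classed as masked and omitted from training.

Third, HPLC time courses must show product from soluble top hits and a known substrate, and none from a random non-hit.

If these checks fail or disagree, the motif will remain provisional and site selection will be postponed.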